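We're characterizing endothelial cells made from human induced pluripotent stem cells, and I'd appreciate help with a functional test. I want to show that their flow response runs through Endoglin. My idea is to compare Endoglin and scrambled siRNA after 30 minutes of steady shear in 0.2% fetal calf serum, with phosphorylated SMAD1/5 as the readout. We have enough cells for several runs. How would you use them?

I would spend most of them on flow in rich medium. Use 20% serum plus 50 µg/mL endothelial cell growth supplement, after checking that your cells tolerate it, and collect each siRNA group at half an hour and again at 24 hours. Include no-flow partners for the late samples, because a rise is only attributable to flow if it exceeds the rise without it.

My reason comes from umbilical vein endothelium. There, depleting Endoglin weakens the early signal during starvation, leaves it apparently unchanged in 20% serum, and strongly boosts it after a day of shear in that serum. I can't promise the same of stem-cell-derived endothelium, but your present test couldn't reveal such a reversal.

Use the remaining cells for 30-minute runs in 0.2% serum, with and without roughly 1 ng/mL BMP9. Rescue by BMP9 tells you to standardize ligand dose, while rescue by rich medium alone tells you to keep that medium.

Describe the early response as needing Endoglin across media only if knockdown impairs it in all three. Otherwise, state the serum level and time with each claim.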